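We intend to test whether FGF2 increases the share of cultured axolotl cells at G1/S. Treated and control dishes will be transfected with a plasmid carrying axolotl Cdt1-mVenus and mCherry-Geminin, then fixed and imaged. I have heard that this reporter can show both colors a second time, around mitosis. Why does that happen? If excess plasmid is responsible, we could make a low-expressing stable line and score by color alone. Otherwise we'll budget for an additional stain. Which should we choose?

The cause has not been established. Degradation of the Cdt1 probe may stop after S phase, or plasmid overexpression may exaggerate the signal. You therefore cannot count on a low-expressing line to remove the effect. Budget for the stain, whose logic holds under either explanation.

Let a be the fraction of scored cells at G1/S, and b the fraction that are double-positive in G2/M. Color measures only their sum, d = a + b. The treatment difference is then Δd = Δa + Δb, so a rise in double-positives could occur with no rise in G1/S.

First find out whether b matters in your dishes, since the second window is not a consistent finding across labs. Stain with DAPI. If early mitoses are mCherry-only and double-positives have near-G1 DNA, take a = d. If you cannot tell, report d as "G1/S or G2/M." If early mitoses have both colors, or some double-positives have twice the DNA of mVenus-only nuclei, you need a second measurement.

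Replication history supplies it. A G2/M cell left S phase no longer ago than the duration of G2 plus M, so an EdU pulse spanning that time should label it. A G1/S cell has not detectably begun replication and should be unlabeled. If u is the unlabeled share of double-positives, it follows that

a = d × u.

To measure u, pulse both groups, fix them, and stain with Click-iT 647 and DAPI. Mitoses and most mCherry-only nuclei should be labeled. Try a longer pulse first if mitoses are not. If many mVenus-only nuclei are labeled, try a shorter one that still spans G2 plus M.

Count mitoses separately by their condensed chromatin. Report the remainder, d × (1 − u), as probable G2/M, since it could include early S cells or labeled daughters. Then test FGF2 by comparing d × u between treated and control dishes.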